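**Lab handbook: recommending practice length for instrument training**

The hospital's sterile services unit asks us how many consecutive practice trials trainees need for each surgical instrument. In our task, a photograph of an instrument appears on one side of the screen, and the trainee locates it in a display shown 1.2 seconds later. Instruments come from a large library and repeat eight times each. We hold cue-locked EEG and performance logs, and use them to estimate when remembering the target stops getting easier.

1. **Prepare comparable averages.** Apply an averaged-mastoid reference and a 200 ms pre-cue baseline, then merge target sides. Never merge photographs with simple-shape blocks, since their trends can cancel.

2. **Settle the late wave's identity before drawing a learning curve.** With repetitions collapsed, display Fz, Cz and Pz separately and map 475–700 ms. A late positive component (LPC) is positive and centroparietal. Photographs can instead give a sustained frontocentral negativity that subsides with practice. This step matters most, because reading the resulting voltage rise as an LPC would suggest that practice adds effort. Location counts because polarity varies with the reference.

3. **Measure the negativity at Cz.** Save its signed 475–700 ms mean for every trainee and repetition. Positive peaks misrepresent it, rectification discards its sign, and parietal sites may miss it.

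4. **Score the earlier waves on their own.** Use 200–250 ms at Cz for the N2, and 350–450 ms at sites from the collapsed map for the N400. These relate to novelty and familiarity. A late curve and map resembling the N400's may simply show instruments becoming familiar.

5. **Test the curve.** Use an ANOVA with Greenhouse–Geisser correction. Preserve presentations one and two, and pool later ones only if necessary, since pooling hides any plateau. When the later mean minus the first is positive, the negativity has shrunk.

6. **Seek independent support.** Performance should improve and contralateral delay activity should diminish (contralateral minus ipsilateral, PO7/8 and P7/8, 300–1000 ms). Omit 200–300 ms because the N2pc increases after the first exposure. Do not use the frontal P170 to certify long-term learning, as it may not change.

7. **Recommend the count where these measures level off together.** The slow wave has a narrow evidence base and is no pure gauge of load, so it cannot decide alone. Repeat step 2 if training moves to a few constantly reused photographs, which may behave differently.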